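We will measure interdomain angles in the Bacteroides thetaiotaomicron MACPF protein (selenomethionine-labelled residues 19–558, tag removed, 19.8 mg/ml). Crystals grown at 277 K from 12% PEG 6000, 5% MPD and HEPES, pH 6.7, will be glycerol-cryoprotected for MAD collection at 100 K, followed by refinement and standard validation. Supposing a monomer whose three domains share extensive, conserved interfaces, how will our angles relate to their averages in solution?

I start with what diffraction responds to, which is electron density averaged over the molecules in the lattice. The selenium signal supplies experimental phases, so the domain positions won't be inherited from a search model. Each domain's orientation is fixed by hundreds of atoms or more, making coordinate error a small contributor to the angles.

My main question is whether packing could select one pose from a broad solution ensemble. A flexible protein can give a sharp map and excellent validation statistics, so those alone wouldn't reassure me. What would I expect if there were no preferred arrangement in solution? I would expect domains joined by exposed linkers, with small or poorly conserved contacts, held in place mainly by their crystal neighbours. The supposed structure shows the opposite. Its interfaces are extensive, conserved and within one monomer. Rotating a domain by tens of degrees would mean breaking or repacking them, which ordinary, weak lattice contacts are unlikely to pay for. MACPF proteins can rearrange dramatically when forming pores, but that generally accompanies membrane binding and oligomerisation, and would hardly affect the average for a resting monomer.

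I also wonder about cooling to 100 K in glycerol. Cooling typically shrinks the unit cell by a few percent in volume and narrows the range of side-chain and loop conformations. For tightly packed domains, I would expect shifts of roughly a degree or two, too little to change the architecture.

So I expect the crystal angles to be close to the solution averages for the soluble monomer, probably within a few degrees as a rough estimate, with the molecule fluctuating modestly around them. I would report them as representative of that state, with the domain axes clearly defined, without attaching meaning to differences of a degree or two.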